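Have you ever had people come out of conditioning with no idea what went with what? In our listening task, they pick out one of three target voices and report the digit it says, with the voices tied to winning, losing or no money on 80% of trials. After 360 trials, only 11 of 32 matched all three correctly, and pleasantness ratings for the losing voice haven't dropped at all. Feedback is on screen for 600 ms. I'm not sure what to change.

Poor awareness is common when the pairings are incidental to the task. My best bet is that people attend to the digit and read the money as feedback on their accuracy, so they have no reason to track the voice. Some probably did learn, since guessing a one-to-one match would give about 5 of 32 fully correct.

These are the causes I'd consider, likeliest first.

1. The pairings are irrelevant to their job. Tell them that one voice usually wins, one usually loses and one usually pays nothing. On about one trial in six, ask them to predict the outcome before it appears, and keep error messages distinct from monetary losses.

2. The voices are hard to identify. People can follow a voice in a mixture without recognizing it next time. Start by teaching a name for each to about 90% correct, and choose more distinct talkers if they struggle.

3. The outcomes make little impression. Although 600 ms is enough to read an amount, listeners may not be watching the screen. Show it for 1,200 to 1,500 ms with distinct win and loss sounds, and take losses from money handed over beforehand.

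4. The ratings are missing the learning. Familiarity can increase liking and mask a small negative shift, so compare the change for the losing voice with the change for the neutral one.

Run that last comparison on your existing data first, separately for the 11 who matched correctly and the rest. A relative drop confined to those 11 would suggest awareness is the bottleneck, though the group is small. Then have a few colleagues identify the voices within your mixtures. If they can, pilot the new instructions, predictions and feedback on about eight people.

If predictions are still near chance halfway through, raise the contingency to 90 or 100%. Failing that, simply tell people the pairings, which is fine unless your question depends on their discovering them.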